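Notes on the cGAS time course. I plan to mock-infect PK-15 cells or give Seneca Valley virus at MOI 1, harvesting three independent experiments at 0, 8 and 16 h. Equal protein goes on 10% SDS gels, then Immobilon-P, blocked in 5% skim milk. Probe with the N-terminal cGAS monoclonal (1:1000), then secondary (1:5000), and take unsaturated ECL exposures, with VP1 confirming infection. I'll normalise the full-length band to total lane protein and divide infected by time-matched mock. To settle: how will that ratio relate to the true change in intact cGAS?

If I ended up with a wrong ratio despite good VP1 staining, even loading and unsaturated bands, where would the error have entered? My first thought is the antibody. Seneca Valley virus makes a 3C protease, and if that cuts cGAS, an N-terminal monoclonal will miss the C-terminal piece, while a small N-terminal piece could run off a 10% gel. But a cleaved molecule is no longer intact, so its departure from the full-length band is exactly what I want to count. The blind spot would matter if I claimed that the whole protein had been degraded. It could distort this ratio only if a clipped form kept the epitope and ran with the full-length band, which requires a cut very close to the C-terminus, and I have no reason to expect that.

Next I consider the denominator. Viral proteins add to total lane protein, and host translation falls during infection. To fake a twofold loss by dilution, though, viral protein would have to make up about half the lysate. Over 16 h, the existing host protein should still dominate, so this effect should be small.

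Finally, I wonder which cells reach the tube. By 16 h, some heavily infected cells may have detached, and discarding them would favour less affected survivors. That matters only if much of the monolayer has lifted, which I would see at harvest, and pelleting the floating cells with the rest deals with it.

I therefore expect the ratio to track the true change in intact cGAS per unit protein, within the usual semiquantitative precision of ECL. It should be near 1 at 0 h, and a later value of 0.4 would mean roughly 40% as much intact cGAS as in the matched mock, averaged across the culture. It will not tell me whether cleavage, degradation or reduced synthesis caused the fall.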